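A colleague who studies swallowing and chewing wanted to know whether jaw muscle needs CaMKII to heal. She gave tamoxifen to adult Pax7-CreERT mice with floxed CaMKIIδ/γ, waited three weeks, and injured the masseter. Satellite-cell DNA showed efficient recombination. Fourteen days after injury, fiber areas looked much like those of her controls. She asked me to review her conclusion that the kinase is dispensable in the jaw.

The conclusion is premature, because she has not shown that repair began without the kinase. Preliminary evidence indicates that dormant satellite cells can retain CaMKII three months after their genes are deleted. Her existing masseter fibers also kept their genes. Both would push the groups toward looking alike, even after a longer wait. A blot of freshly isolated satellite cells would show what remains.

I recommended repeating the work with an initial injury devoted to depletion. After tamoxifen, she should injure the masseter in every group, including Cre-only controls, and let it regenerate for eight weeks. Proliferation should thin out the old protein while supplying knockout nuclei to the fibers. She should then confirm loss by western blot in myoblasts from a separate set of healed masseters. With that established, she can injure the same site again and measure whole sections after 14 days.

The timing comes from young limb muscle, so it needs a pilot in adult jaws. She should also measure fibers and count Pax7-positive cells before reinjury, to recognize deficits left by the first repair.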